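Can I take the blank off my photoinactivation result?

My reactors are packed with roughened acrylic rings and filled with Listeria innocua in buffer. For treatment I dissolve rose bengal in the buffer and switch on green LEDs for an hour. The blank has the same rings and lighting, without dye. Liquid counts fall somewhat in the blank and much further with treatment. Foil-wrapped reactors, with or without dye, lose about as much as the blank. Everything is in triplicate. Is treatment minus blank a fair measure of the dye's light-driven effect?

Best answer: Yes, subtract it, working in logs.

That subtraction becomes misleading when the sensitizer is applied as a coating on the packing. A hydrophobic fluorinated layer, for instance, can nearly eliminate the attachment that occurs on rough bare plastic. The blank then has a loss that the treated reactor lacks, and removing it makes the killing look too small.

Your dye is dissolved in the buffer. Bacteria meet the same acrylic in every reactor, so the blank's background belongs to the treatment too. Your foil-wrapped runs agree with this, as adding dye does not change the loss in darkness.

Here is the calculation.

1. Confirm from your records that ring roughness, packing, aeration, temperature and sampling times were matched.
2. For each reactor, calculate L = log10(count at the start / count at one hour), using its own starting count.
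3. Average L across the illuminated dye replicates, and do the same for the illuminated blanks.
4. Calculate the effect as mean L(dye, lit) − mean L(blank, lit). This treats background loss and photosensitized killing as independent. Do not subtract the percentages removed, because independent survival fractions multiply.
5. For independent reactors, obtain the standard error as √(s₁²/n₁ + s₂²/n₂), where each s is the standard deviation of L in a group and each n is its number of reactors.
6. If you want a percentage, convert the corrected effect E with 100 × (1 − 10^(−E)). This is the reduction relative to what would have remained in the blank.

Report the corrected value with its uncertainty, and show the uncorrected treatment, blank and dark values beside it. The similarity of the lit and wrapped blanks indicates that the LEDs alone do little, and the wrapped dye run gives no sign of dark toxicity. You can go ahead with the data you have.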